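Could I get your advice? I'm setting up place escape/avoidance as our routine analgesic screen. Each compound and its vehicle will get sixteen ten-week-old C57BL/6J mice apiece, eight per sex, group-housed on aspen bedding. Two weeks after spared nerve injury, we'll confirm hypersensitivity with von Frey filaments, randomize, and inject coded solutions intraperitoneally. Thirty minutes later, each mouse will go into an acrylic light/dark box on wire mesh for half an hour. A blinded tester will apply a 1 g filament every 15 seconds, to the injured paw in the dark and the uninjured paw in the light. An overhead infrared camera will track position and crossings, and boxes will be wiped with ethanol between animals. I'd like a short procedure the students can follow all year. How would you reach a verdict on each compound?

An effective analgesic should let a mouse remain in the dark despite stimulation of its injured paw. That reading assumes the mouse would otherwise have learned to leave. It seems safe, since every animal has confirmed hypersensitivity and escaping pain looks universal. But withdrawal is a reflex, while avoidance is a learned choice. Do both sexes make that choice here?

Principles cannot answer that. Experimental results with this assay indicate that nerve-injured females can fail to move toward the light under the same 1 g schedule that moves males, although evidence is limited. Half your animals could therefore have nothing for a drug to reduce, diluting real effects.

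Run the box as planned, but have students subtract each mouse's percent light time in the first five minutes from that in the last five. Check each sex's eight vehicle mice first. Without a clear rise, that sex is inconclusive. With one, compare drug and vehicle shifts using a confidence interval, counting a clearly smaller shift as reduced avoidance. Combine sexes only when both pass and respond alike.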